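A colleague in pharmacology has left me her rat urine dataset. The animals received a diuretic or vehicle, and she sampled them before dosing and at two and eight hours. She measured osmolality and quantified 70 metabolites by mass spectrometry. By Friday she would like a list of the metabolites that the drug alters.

The drug itself dilutes urine, so any reading stuck at the instrument's noise floor will look drug-induced once divided by osmolality. Replacing nondetects with a fixed number would do likewise, so I'll handle those as censored.

I'll start with the dosed rats' thinnest samples and verify that each peak is real and quantifiable there. Then I'll fit log raw concentration against log osmolality, both pooled and by arm and hour. Measurable compounds with slopes around one can be divided. Measurable ones that sit flat get a separate, undivided analysis, and unmeasurable ones leave that comparison.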